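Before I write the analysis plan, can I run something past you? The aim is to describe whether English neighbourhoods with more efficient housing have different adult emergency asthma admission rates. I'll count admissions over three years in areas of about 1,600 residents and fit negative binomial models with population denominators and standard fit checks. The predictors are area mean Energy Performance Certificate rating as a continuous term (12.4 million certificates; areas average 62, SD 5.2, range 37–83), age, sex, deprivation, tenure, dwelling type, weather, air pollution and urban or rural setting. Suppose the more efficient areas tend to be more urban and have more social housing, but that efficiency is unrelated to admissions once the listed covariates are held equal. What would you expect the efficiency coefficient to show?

I'd expect a coefficient close to zero, meaning a rate ratio of about 1.00 per rating point, with a confidence interval that will probably be narrow and include 1.

The crude comparison could look quite different. Urban areas and those with more social housing often have higher asthma admission rates, so efficient neighbourhoods may appear worse before adjustment. But setting, tenure and deprivation are all in your model, and you've supposed that nothing is left once the covariates are held equal. With those reasonably modelled, the crude association should disappear.

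I did wonder about reducing each area to a mean and fitting a straight line. A mean of 62 could describe uniformly middling homes or a mixture of very good and very poor ones, and a linear term could miss a threshold or a U shape. For either to mislead you, though, there would have to be an underlying relationship to blur or flatten. In your scenario the adjusted relationship is flat, and a straight line describes that perfectly well. Averaging doesn't create a slope.

Precision should be good, too, with tens of thousands of areas of that size in England and an SD of 5.2 points to work with. I'd express the estimate per five or ten points for readability, and report that neighbourhood housing efficiency shows no association with adult emergency asthma admissions after adjustment.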